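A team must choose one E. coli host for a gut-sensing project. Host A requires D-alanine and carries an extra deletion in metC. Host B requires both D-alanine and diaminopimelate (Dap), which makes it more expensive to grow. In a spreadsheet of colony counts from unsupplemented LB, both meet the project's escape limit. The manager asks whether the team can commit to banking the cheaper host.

**1. What is the usual way to decide, and what is wrong with it?**

One would accept both LB frequencies and choose on price. However, LB can hide escapees, probably because their defective walls give way. D-alanine escape may be about an order of magnitude higher under osmotic protection, where removing metC may offer little advantage. Host A could therefore exceed the limit.

**2. Which measurements should come before banking?**

Test washed, independent cultures of both hosts on LB and on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate. For B, withhold each supplement separately and both together. Let counts level off at 37°C, restreak on the same selective agar, and divide confirmed colonies by viable cells plated, as measured on fully supplemented plates. Compare each host's higher frequency without supplements, including its confidence interval, with the limit. Check persistence in the gut separately.

**3. Could the team just multiply the spreadsheet by ten?**

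No. That rough size comes from few strains, and the undercount can differ between hosts. A shared multiplier would conceal the very difference that could change the choice.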